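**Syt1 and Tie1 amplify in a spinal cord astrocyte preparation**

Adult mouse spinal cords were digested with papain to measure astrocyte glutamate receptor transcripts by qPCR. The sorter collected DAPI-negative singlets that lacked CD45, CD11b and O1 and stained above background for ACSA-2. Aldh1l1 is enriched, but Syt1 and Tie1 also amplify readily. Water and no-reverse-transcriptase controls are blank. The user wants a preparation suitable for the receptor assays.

Sort again, keeping only the ACSA-2-high population. View bright and intermediate events separately on forward versus side scatter, and use their different profiles to position the cutoff. In adult brain, a background threshold admits intermediate events that bring neuronal and endothelial RNA through all your exclusions. Neurons need not survive for this to happen, since their fragments can register as live singlets. The evidence is limited and comes from whole brain, so compare bright-only, bright-plus-intermediate and unsorted cord by qPCR. Proceed if Syt1 and Tie1 become very low while Aldh1l1 stays enriched.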